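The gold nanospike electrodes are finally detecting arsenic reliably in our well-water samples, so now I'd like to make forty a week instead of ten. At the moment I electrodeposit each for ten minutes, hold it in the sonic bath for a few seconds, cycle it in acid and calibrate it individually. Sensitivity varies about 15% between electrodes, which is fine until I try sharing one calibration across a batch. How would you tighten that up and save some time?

I'd stop each deposition at a fixed charge, then normalize each electrode's response to its gold area, which your acid cycling already measures. Use the median charge from your good ten-minute runs as the target.

Try the normalization on existing records first. Integrate the gold oxide reduction peak, near 0.9 V versus Ag/AgCl in 0.5 M sulfuric acid, using scans with the same rate and upper limit, and plot arsenic sensitivity against it. If they track, that charge can replace individual calibration. They may not, since arsenic accumulation also depends on geometric area and stirring, in which case tighten the masking and cell positioning.

For the process itself, I'd make these changes:

- Test dropping the sonication. A few handheld seconds give a very uneven dose and can break spikes. Compare five sonicated electrodes with five dipped through three water baths. If it proves necessary for removing loose gold, fix the position, depth and time with a holder.
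- Keep the plating conditions constant, with fresh solution for each batch and the same temperature and electrode spacing, since spike shape depends on all three.
- Use a fixed number of acid cycles, just enough for a stable trace, because extended cycling smooths the spikes.
- Plate four to eight at once if you have independent channels. Wiring them together controls only the total charge. With one channel, forty still takes under seven hours of plating, so calibration is probably the bigger saving.

Calibrate everything individually for two more batches, aiming for about 5 to 7% spread after correction. Then fully calibrate three per batch and check the others with one standard near your decision level, typically 10 µg/L. Any more than 10% off get their own calibration.

Keep a spiked well-water check in each batch, and use standard addition for samples near the limit, since copper and organic matter can shift the response between wells even with identical electrodes.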